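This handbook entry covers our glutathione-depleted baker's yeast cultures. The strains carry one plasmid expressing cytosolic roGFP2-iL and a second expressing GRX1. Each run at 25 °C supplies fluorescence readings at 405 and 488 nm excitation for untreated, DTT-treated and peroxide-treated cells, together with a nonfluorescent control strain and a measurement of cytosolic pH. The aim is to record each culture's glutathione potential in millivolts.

1. Use the ordinary roGFP2-iL midpoint, about −238 mV. Fusing glutaredoxin to a roGFP's N-terminus can lower its midpoint by roughly 5–13 mV, but our two plasmids make separate proteins. Unattached GRX1 accelerates equilibration without moving the equilibrium, so no adjustment is needed.

2. Subtract the control strain's signal from both channels, because autofluorescence distorts ratios. Calculate 405/488 ratios for untreated (R), DTT-treated (Rred) and peroxide-treated (Rox) cells.

3. Divide the oxidized by the reduced 488 nm intensity at equal cell density to obtain k. This accounts for the two states' unequal brightness.

4. Calculate OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. Recheck values near or beyond 10% or 90% with an overlapping sensor, because small errors are magnified there.

5. Calculate E = −238 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (pH − 7), in mV. The last term is needed because the reaction involves protons.

6. Record the construct, midpoint and pH, so that others can reproduce the conversion.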